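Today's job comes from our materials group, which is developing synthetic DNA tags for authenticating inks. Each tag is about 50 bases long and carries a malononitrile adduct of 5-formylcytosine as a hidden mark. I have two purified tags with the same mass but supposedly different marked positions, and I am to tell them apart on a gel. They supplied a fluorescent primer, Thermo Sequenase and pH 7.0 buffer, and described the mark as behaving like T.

To place a mark convincingly, I need a specific band within a readable ladder. Treating it as T and feeding the enzyme more dATP would spoil that. At this pH both A and G go in opposite the adduct, and strands that receive A tend to pause, producing bands regardless of the terminator.

So my main decision is to let dGTP outcompete dATP. I will work at 150 µM dGTP and 37.5 µM dATP, with 75 µM dCTP and 75 µM dTTP. The approximation from KlenTaq, 1.7[dATP]/(1.7[dATP] + [dGTP]), suggests that about three strands in ten will still receive A. That does not measure stalling, but I should expect some background.

For each tag, my steps are these:

1. I will assemble six 10 µL reactions with that mix, each holding 4 pmol tag, 3 pmol primer and 2 U polymerase.
2. Four will provide the ladder, using 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. The mark may resemble C here because it accepts some ddGTP.
3. Another will contain 112.5 µM 3,7-dideaza-ddATP, which I may have to commission. Its protonated base recognises the adduct at pH 7.0. The last will lack terminator.
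4. I will leave them at 60 °C for two hours to accommodate slow insertion, then run a denaturing gel.
5. I will accept only strong analogue bands exceeding the terminator-free background, reducing the analogue if ordinary T positions appear.

Should stalled product still dominate over full-length product, I will step dATP:dGTP down, keeping the ordinary terminators proportional to their dNTPs and backing off if dATP shortage creates fresh stops. The stalled product's mass can reveal which base went in.

The procedure is qualitative and little tested, so I will try a tag with a known mark first. It is not validated for PCR, and longer tags would need the ratio rechecked.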